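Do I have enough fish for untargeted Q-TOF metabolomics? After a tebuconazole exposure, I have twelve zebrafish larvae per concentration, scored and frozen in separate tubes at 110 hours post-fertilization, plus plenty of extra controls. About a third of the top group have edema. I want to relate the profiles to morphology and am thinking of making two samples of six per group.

You probably have enough for twelve replicates per group. Extract each larva alone in 500 µL of 80% isopropanol and keep its score attached. At this age, a sensitive Q-TOF can deliver similar numbers of quality-filtered features from one animal or ten. Merging six would blur distinct phenotypes and leave you two replicates, possibly without improving coverage.

Findings elsewhere are uneven, so first use your extra controls to compare one, two and ten larvae for filtered counts and key metabolites. Pool the remaining extras as your quality-control reference.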